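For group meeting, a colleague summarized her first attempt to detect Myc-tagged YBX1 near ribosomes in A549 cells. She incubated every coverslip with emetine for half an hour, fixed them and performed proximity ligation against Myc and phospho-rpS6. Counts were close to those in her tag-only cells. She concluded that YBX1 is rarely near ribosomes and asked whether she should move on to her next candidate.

A ribosome can remain on its mRNA after a regulatory protein has left it. Because every coverslip received emetine, these counts cannot distinguish an absent association from one lost during treatment. Any drug-induced rise in phospho-rpS6 would not compensate for a missing partner.

Before dropping YBX1, she should compare vehicle alone with 15 minutes of 100 µg/ml cycloheximide at 37 °C, fixing without delay. Her emetine condition belongs in a separate arm. Puromycin and one hour of 200 µg/ml cycloheximide would each test dependence on translation.

If vehicle counts clearly exceed tag-only counts, she can score each treatment as (treated − tag-only)/(vehicle − tag-only). A suitable preservative scores about one and leaves the ratio of phosphorylated to total eIF2α unchanged on parallel blots. Those blots should also cover YBX1, phospho-rpS6 and total rpS6 to exclude epitope changes.

Elevated phospho-eIF2α would indicate initiation arrest without proving why dots disappeared. Drug-induced loss is not established for regulators generally, so the vehicle arm must decide whether her negative result stands.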